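## A drug can lose its activity in an immune-deficient mouse strain

An antiviral that works in wild-type cells can do nothing in cells from the interferon-receptor-deficient mice used to test it. Trifluoperazine inhibits dengue virus in wild-type C57BL/6 macrophages, yet at the same concentration it is inactive in macrophages from the deficient AG129 strain. It also gives dengue-infected AG129 mice no survival benefit at a dose that works against Japanese encephalitis and chikungunya in immunocompetent mice.

Be alert whenever a drug acts on the host and your efficacy model lacks an immune pathway. Treating failure there as final risks discarding a candidate on the evidence of a strain in whose cells it does not even work.

## A known mechanism is no reassurance

In cell lines, this drug's antiviral effect depends on endoplasmic reticulum stress, which gives little obvious reason to suspect the mouse strain. A possible explanation for the loss is that the drug also needs interferon signaling. Alternatively, the strains' different genetic backgrounds could be responsible.

## Compare macrophages from both strains

Ideally before the animal work, test drug against vehicle in bone marrow-derived macrophages from the deficient strain and from wild-type mice, measuring viral RNA and infectious titer. Workable conditions for this drug and virus are a multiplicity of infection of 5 and 10 µM drug for 24 hours. Compare each strain with its own vehicle control, and confirm that the cells stay viable and the virus grows.

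This comparison reveals a strain difference whatever its cause. Before attributing that difference to interferon, confirm it with receptor blockade or background-matched knockouts.

## Beyond this drug and virus

The pattern is established for one drug, one dengue serotype and one deficient strain. Other host-directed drugs and deficient models could behave likewise, so run the comparison for them too. Activity in wild-type macrophages does not prove that the drug would treat dengue in an interferon-competent host, so the negative animal result could still be correct.

## Reject or hold the candidate

If the drug works in the deficient strain's cells and exposure in the animals was adequate, give the animal failure its usual weight. If it works only in wild-type cells, record efficacy as unresolved, and neither reject nor advance it on that result. Test it next in an interferon-competent system. Ordinary mice clear dengue rapidly, so for that virus, try primary human cells first.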